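Pure water from an unwashed glass vial can appear to contain arginine. In anion-exchange chromatography, something probably shed by the glass leaves the column almost together with that amino acid. Its peak grows during storage, so dilute samples that wait longest read especially high.

Gasdermin D, a cell-death protein, poses a related problem. Macrophage-like cells infected with mycobacteria can yield two fragments of nearly equal size, only one matching the pore-forming form. Measuring them together exaggerates activation. In both cases, a position is treated as an identity, and the expected substance is credited with its neighbour's signal.

Consider a worked case.

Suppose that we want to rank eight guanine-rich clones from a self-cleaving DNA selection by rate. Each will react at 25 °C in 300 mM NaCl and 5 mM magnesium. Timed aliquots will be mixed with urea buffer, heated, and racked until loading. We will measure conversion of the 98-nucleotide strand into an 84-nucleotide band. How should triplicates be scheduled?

The shorter band corresponds to the arginine peak, and its hidden contributor is intact DNA that has folded and runs fast. Time in the rack acts like time in the vial. Early aliquots wait longest and can gain most false product, distorting the curves, while a clone that merely folds could rank first. Identically scheduled triplicates would repeat the error. Unlike the gasdermin fragments, however, this contributor can be returned to its proper position before measurement.

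With salt present, susceptible strands refold within minutes of cooling and remain folded in 7 M urea. Schedule around the loading, therefore. Stop each aliquot with 10 mM EDTA, ethanol-precipitate, wash with 70% ethanol, and dissolve in salt-free urea buffer containing EDTA. Once the gel is ready, heat small batches at 90 °C for five minutes and load each immediately. Before committing to triplicates, label each clone differently on either side of the cleavage site, and rank only those whose labels separate into two fragments.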